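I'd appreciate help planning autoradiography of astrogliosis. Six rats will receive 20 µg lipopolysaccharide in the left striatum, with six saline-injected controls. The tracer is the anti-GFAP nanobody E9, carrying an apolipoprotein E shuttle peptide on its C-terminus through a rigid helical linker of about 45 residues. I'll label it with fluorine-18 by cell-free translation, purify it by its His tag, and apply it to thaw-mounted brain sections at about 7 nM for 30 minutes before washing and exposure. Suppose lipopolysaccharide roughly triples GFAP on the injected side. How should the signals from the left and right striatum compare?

The shuttle peptide and long linker are sizeable additions to a small binding domain, so it is natural to ask whether they could obstruct or misfold E9. Their position makes that unlikely. A nanobody's C-terminus lies at the opposite end from its antigen-binding loops and usually tolerates fusions well, and a rigid helix tends to hold the added peptide away. Both striata also receive the same tracer. A modest loss of affinity would lower specific binding on both sides by about the same factor, and hiding a threefold difference would require binding to fall nearly to background. Nothing in this design suggests such a loss.

The shuttle has no transport job to do here, because sectioning cuts cells open and exposes their GFAP directly. Low nanomolar tracer for 30 minutes is a reasonable condition for a high-affinity nanobody, and the incubation uses only a fraction of fluorine-18's 110-minute half-life.

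The left striatum should therefore be clearly brighter than the right in the lipopolysaccharide rats. Specific binding should roughly follow GFAP, approaching threefold, while the raw ratio will be lower because both sides include nonspecific binding. For illustration, if half the right-side signal were nonspecific, the measured ratio would be about two. Saline controls should give a ratio near one, apart from a narrow increase along the needle track. Compare the groups using one left-to-right ratio per rat.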